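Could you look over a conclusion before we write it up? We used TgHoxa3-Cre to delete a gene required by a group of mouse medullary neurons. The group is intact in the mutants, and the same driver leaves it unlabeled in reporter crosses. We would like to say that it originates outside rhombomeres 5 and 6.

Test with MafB-Cre first. TgHoxa3-Cre misses caudal rhombomere 6 (r6), so neurons born there escape both labeling and deletion, whereas MafB-Cre covers r5 and the whole of r6. Breed each line, plus Egr2-Cre, to the same reporter. Verify coverage around E11.5, using the Egr2-Cre r5 stripe as your landmark, and score the labeled fraction of your neurons. Three positive drivers point to r5, all except Egr2-Cre to rostral r6, and MafB-Cre alone to caudal r6, provided Cre is not expressed late. Claim an outside origin only if MafB-Cre, with coverage confirmed, also leaves them unlabeled.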